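Automated pollen scoring is meant to tell a breeder what fraction of grains is viable. I read that it can flatter some varieties, because little blobs, probably cytoplasm squeezed out in staining, are mistaken for extra viable grains.

Then I read about biofilm assays on bacteria exposed to viruses. Mutants that make no matrix can still clump, and software files the clumps under biofilm, so a real defect disappears. Each time, one category swells with things that merely look right.

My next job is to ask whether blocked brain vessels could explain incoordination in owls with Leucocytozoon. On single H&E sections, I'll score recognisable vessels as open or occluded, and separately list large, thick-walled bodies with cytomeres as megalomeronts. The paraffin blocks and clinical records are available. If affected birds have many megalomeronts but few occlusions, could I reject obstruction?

My megalomeront list is also filled by looks. A vessel distended with ordinary meronts can resemble one megalomeront about 300 µm across, and would slip in as the blobs and clumps do. Worse, each mistake could remove an occlusion from my other list. I could reject obstruction because I had renamed the evidence for it. Reports of these clusters are scarce, so I can't assume they're common.

Before concluding anything, I'll test those capsules. I'll cut adjacent 2 µm sections, stain for smooth muscle actin, and look for a lining of host cells, erythrocytes within an intact wall, and connections to capillaries. When actin and anatomy agree, I'll record an intravascular cluster and score its occlusion. Only a parasite in one enlarged cell with a central body stays a megalomeront, and the others become undetermined.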